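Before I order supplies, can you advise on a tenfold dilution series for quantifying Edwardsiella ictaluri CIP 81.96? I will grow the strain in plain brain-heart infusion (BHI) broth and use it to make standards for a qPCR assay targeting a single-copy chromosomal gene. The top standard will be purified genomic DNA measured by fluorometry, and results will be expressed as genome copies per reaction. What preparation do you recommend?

Bacterial standards are commonly assigned their values by counting colonies on ordinary agar, and that fails for CIP 81.96 on plain BHI agar because it grows as patches. Anyone calibrating in colony-forming units needs bovine liver catalase in the plates at 100 U/mL.

Your standards take their values from DNA mass, so colony formation never enters the calculation. The culture only has to supply DNA, and plain BHI broth is suitable for growing this strain.

Pellet the culture, extract the DNA with an RNase step, and measure it using a dye specific for double-stranded DNA. Genome copies per microlitre equal the concentration in grams per microlitre times 6.022 × 10²³, divided by the product of genome length in base pairs and 660. Make the tenfold series in low-binding tubes, and multiply each concentration by the template volume to obtain copies per reaction.

Run the standards in triplicate alongside no-template controls, and fit quantification cycle against log10 copies. Order your normal broth and qPCR supplies and proceed as you proposed.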